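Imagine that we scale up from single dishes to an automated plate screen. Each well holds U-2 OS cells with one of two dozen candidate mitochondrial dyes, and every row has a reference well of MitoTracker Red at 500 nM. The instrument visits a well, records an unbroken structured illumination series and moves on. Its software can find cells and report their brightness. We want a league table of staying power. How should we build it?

The software gets each number by averaging all the pixels inside a cell boundary. In our reference wells, those pixels soon include fluorescent endoplasmic reticulum, or ER, since MitoTracker Red appears there within tens of frames. Our benchmark is therefore flattered, and a perfectly good candidate could be thrown out for failing to match it.

So we have the pipeline find mitochondria afresh in each frame and report their mean intensity too. Try automatic thresholding first, and look at sample masks for every dye. Are the faint mitochondria still there? Has bright ER crept in?

Now draw both curves for each well. Extract the frames taken to lose a fifth of the signal, and also what remains at the finish, because differences can emerge late. Score stray fluorescence, locating it with line profiles against an ER marker. Score swelling on its own, as frames until the full width at half maximum is up by a quarter. Then, when the curves part ways, sort your league table by the mitochondrial values.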